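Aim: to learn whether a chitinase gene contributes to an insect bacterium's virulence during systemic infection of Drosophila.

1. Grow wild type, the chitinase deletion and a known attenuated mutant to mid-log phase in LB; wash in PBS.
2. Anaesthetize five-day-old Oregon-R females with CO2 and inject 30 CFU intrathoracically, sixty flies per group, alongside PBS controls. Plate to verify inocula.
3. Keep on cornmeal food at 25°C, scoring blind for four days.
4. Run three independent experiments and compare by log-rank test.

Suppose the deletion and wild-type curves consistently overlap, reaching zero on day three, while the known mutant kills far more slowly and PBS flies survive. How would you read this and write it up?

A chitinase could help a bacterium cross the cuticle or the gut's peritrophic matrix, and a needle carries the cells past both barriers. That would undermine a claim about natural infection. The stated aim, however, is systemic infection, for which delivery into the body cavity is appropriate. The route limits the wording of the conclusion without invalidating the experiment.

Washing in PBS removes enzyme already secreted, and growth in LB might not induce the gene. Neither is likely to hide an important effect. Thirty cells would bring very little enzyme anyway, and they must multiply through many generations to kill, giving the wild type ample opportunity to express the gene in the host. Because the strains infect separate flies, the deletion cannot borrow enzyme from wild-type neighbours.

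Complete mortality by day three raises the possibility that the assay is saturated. Does anything in the design rule that out? Plating confirms the number injected, but not how far it exceeds the number needed to kill. The known mutant shows that a crippling defect can be seen, whereas a mildly weakened strain might still outrun the fly's defences and kill on schedule. Overlap is therefore compatible with either no contribution or a modest one. Those possibilities are more likely to separate near the dose at which the host sometimes wins, where a small handicap could mean later deaths and more survivors.

The present wording should be limited to: "No difference in survival was detected at 30 CFU, which killed all flies given either strain." Before any claim of dispensability, wild type should be titrated down to about 90–95% mortality and the comparison repeated at that dose and one threefold higher. About 10 CFU is a sensible first step, because chance alone would leave almost no flies uninfected. With plated doses matched, later or less frequent deaths from the deletion would suggest a modest contribution, while continued overlap would make the negative much stronger.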